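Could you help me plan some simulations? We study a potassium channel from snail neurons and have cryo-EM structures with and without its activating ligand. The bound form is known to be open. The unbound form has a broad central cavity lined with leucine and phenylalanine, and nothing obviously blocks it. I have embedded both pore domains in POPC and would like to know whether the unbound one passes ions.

Let both pores relax freely before measuring current. An oily cavity can close by expelling water, but this may require the inner helices to draw together. Holding the backbone, even with free side chains, can make a closed pore conduct.

Minimize each system, then let it fill for 50 ns with backbone restraints of 1000 kJ/mol/nm². Now remove every protein position restraint. Run at least 200 ns without voltage, until cavity water, opposing helix distances, side-chain orientations and hinge hydrogen bonds level off.

Next, run five to ten unrestrained replicas of about 1 µs in 1 M KCl, with a field of 300 mV divided by box height. Current is net charge transferred divided by time.

Call the relaxed pore non-conducting if both water and current fall well below the bound form's values. Any compaction should be modest, repeatable and absent from that control, with the tetramer intact and no invading lipids. The evidence for this approach comes from BK-type pores, and it cannot prove which conformation is closed in the snail.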